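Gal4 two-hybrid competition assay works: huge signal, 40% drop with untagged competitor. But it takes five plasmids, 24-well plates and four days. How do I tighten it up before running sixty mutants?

I'd move to a 96-well reverse transfection with one master mix, and trade some of that signal for sensitivity, since excess bait and prey may be limiting your drop to 40%.

1. Titrate first. Try 1, 3 and 10 ng each of bait and prey against 10, 30 and 50 ng of competitor, with 25 ng of reporter, 2 ng of Renilla and filler to 100 ng. Choose a clear drop that is still short of the plateau, so weakened mutants show.
2. Premix the four constant plasmids for the whole screen. Assuming the mutations are in the competitor, you then add only one variable DNA, with no recloning.
3. Seed about 20,000 cells, if using HEK293T, directly onto the complexes in white plates. Compare 24 and 48 hours using an add-and-read dual luciferase reagent.
4. Run a trial plate of wild-type and nonbinding competitors, aiming for a Z′ near 0.5 or better.
5. Screen in triplicate on two days, with those controls and empty vector on each plate. That takes four plates per run using inner wells only.

Prepare all competitor DNAs, including wild type, the same way. Retest hits at several doses and check expression, because unstable mutants look like nonbinders. If 96-well results stay noisy, use the same premix in 48-well plates.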